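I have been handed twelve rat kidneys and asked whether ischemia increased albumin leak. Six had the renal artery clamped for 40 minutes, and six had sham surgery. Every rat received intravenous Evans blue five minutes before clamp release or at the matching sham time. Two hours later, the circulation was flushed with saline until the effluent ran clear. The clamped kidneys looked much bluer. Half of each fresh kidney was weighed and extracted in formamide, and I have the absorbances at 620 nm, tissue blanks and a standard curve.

A hasty result would understate the leak if it rested on counting blue tubules in thin paraffin sections, where escaped dye can be invisible by brightfield. That would call for albumin immunostaining. My readings, though, come from dye extracted from fresh tissue, so visibility on a slide never enters into them. I can proceed as usual. I will subtract the blanks, read concentrations from the standard curve, multiply by extract volume and divide by tissue weight. Then I will compare micrograms of dye per gram between clamped and sham kidneys.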